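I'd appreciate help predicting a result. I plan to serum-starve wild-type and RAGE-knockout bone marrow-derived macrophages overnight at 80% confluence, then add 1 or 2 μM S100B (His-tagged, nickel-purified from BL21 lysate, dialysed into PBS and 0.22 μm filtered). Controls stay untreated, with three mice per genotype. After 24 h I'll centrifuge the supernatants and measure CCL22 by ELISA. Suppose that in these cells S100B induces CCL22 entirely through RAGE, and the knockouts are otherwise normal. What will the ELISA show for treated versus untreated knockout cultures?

If the cells received only S100B, the knockouts would stay at baseline. But this protein comes from E. coli, so I would ask how much endotoxin comes with it. Lipopolysaccharide routinely carries through nickel purification, forms aggregates that dialysis retains, and passes a 0.22 μm filter. None of your steps reliably removes it.

Would there be enough to matter? Your doses are roughly 10 to 25 μg/mL of protein. Even 0.01% endotoxin by weight, which is quite plausible for such a preparation, would deliver roughly 1 to 2 ng/mL, enough to activate macrophages. Serum-free conditions reduce their sensitivity but are unlikely to abolish the response. Lipopolysaccharide induces CCL22 through TLR4, which your knockouts retain, and the untreated controls receive none, so it will not cancel out.

A response in the knockouts could therefore lead you to conclude wrongly that S100B acts partly or wholly without RAGE. Deplete the endotoxin, measure what remains with a Limulus assay, and include a mock purification from empty-vector BL21. A polymyxin B arm, checked against lipopolysaccharide alone, would also help.

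As planned, expect treated knockout cultures to show more CCL22 than untreated ones, probably more at 2 μM than at 1 μM, because of endotoxin. The size of the rise depends on the batch, and it could approach the wild-type response. Only with adequately cleaned protein should the knockouts remain at baseline.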